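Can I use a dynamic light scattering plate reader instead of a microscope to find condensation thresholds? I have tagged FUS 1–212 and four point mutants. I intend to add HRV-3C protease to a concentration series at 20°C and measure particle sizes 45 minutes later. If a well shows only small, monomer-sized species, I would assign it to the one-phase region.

You can detect condensation that way, but 45 minutes is too soon. Newly cleaved FUS prion-like domain appears monomeric by light scattering even when loaded at a concentration that later condenses. It can stay clear for about 10 hours before droplets develop, probably because they nucleate slowly. Changing the detector does not remove that wait, and your plan could put wells that are above threshold in the one-phase region.

Set up the plate with tagged protein, running weak mutants up to about 300 µM. Add 1 µM protease and apply an optical seal right away, as wells that lose water become more concentrated. Check cleavage on a separate portion after about half an hour, and keep the plate at 20°C.

Book the reader for 12 hours after protease addition and measure all five constructs then, using the same criterion for the appearance of large particles. For each, give the lowest concentration meeting that criterion as "apparent threshold by light scattering, 12 hours".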